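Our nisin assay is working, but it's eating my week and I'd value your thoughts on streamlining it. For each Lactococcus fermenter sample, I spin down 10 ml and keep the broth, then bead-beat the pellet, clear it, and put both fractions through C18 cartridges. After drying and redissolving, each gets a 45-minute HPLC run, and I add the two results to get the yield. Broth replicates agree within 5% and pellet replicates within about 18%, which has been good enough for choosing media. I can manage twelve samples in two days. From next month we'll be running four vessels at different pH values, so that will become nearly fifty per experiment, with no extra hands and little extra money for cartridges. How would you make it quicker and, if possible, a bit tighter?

I'd replace the two fractions with one hot acid extraction of the whole culture. Cell-associated nisin is mostly adsorbed to the surface and comes off at low pH, where it is also very heat stable. Since you only need the sum, you can drop the bead-beating, and probably the cartridges and drying too.

Take 1 ml of well-mixed culture, bring it to pH 2 to 2.5 with HCl, and heat it in a screw-cap tube at 100°C for 5 minutes. Cool, spin for 10 minutes at full speed and inject 50 to 100 µl through a guard column. Work out the acid volume for each vessel, since their buffering will differ, and correct for dilution. This suits your pH comparison, because more nisin sticks to cells at higher pH, which would push more of it into your noisier fraction.

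The HPLC then becomes the bottleneck:

- Shorten the gradient around the nisin peak, aiming for 12 to 15 minutes including wash and re-equilibration. Fifty samples then run overnight.
- Acidify and freeze samples as you collect them, then heat them as one batch.
- Make standards in similarly treated medium, ideally spent broth from a nonproducer, and inject a pooled control every ten samples.

Before switching, run about six samples both ways, covering low and high pH and early and late growth. Include a spike added before extraction, and re-extract a couple of the pellets with fresh hot acid to confirm that little more comes off. Matching or higher totals and roughly 90% spike recovery would satisfy me, and I'd expect precision closer to your broth figure.

Your old method may read low, because breaking cells releases proteins and lipids that could bind an amphipathic peptide like nisin and carry it out in the clearing spin. If the new totals are higher, check by extracting the bead-beaten debris with hot acid.

If direct injection gives too small or crowded a peak, put the acid extract through a single cartridge, which still halves your usage per sample. If instrument time is the real limit, agar diffusion against Micrococcus luteus is cheap for screening time points, though less precise, so keep HPLC for the final comparisons.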